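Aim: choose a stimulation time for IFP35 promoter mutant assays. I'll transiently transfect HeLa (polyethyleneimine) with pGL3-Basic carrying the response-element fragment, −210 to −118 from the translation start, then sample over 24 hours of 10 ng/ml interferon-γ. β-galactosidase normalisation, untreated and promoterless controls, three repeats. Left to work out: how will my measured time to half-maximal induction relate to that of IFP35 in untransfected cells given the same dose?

Your reporter and the native gene share the slow opening steps: interferon-γ activates STAT1, IRF-1 is made, and IRF-1 acts at the IFP35 response element. Your fragment lacks native chromatin and distant elements, but these would have to impose hours of delay to change your choice of time. That is unlikely for a readily inducible gene with basal expression, and they are more likely to affect the size of the response.

After transcription, the paths separate. Your signal requires luciferase RNA to accumulate and be translated, while the enzyme decays with a half-life of roughly three hours. Light therefore trails promoter activity by a few hours without accumulating indefinitely. Native IFP35 RNA and protein have their own accumulation lags, so the comparison depends somewhat on which you mean.

Transfected DNA could also provoke some type I interferon and raise the starting signal. It would need to bring the element near saturation to spoil the time course, which is unlikely if you see clear induction over your untreated transfected wells.

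Expect broadly similar timing, with the reporter reaching half-maximum at roughly 6–12 hours, probably within a few hours of native IFP35 RNA. It should follow native transcription and may precede IFP35 protein. That is adequate for choosing your assay time, although it is not a measurement of the native half-time. Use the earliest point giving strong, near-plateau wild-type induction, probably 12–24 hours. If the signal is still rising at 24 hours, report your half-time relative to that endpoint.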